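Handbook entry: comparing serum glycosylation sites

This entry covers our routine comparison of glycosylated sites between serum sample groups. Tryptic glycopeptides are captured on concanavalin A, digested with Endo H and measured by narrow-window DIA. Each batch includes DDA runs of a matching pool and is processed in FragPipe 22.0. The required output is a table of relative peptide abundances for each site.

These spectra arise after Endo H trims susceptible glycans to one HexNAc, so the usual library works.

1. Search the DDA pool with HexNAc on asparagine, because that remnant marks each site.
2. Export normally, because HexNAc has a UniMod identifier. Intact glycans lacking one are dropped by the default glyco-N-DIA export, regardless of added runs.
3. Quantify against the library at a 1% false discovery rate. Reserve direct Byonic searching with MS1-derived precursors for intact glycoforms, where export can lose nearly half the identifications.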